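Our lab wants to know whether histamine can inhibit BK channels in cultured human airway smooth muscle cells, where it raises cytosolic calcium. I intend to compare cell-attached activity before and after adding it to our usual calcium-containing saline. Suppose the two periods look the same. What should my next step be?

Concluding that histamine cannot inhibit BK would be premature. In rat renal arteriolar myocytes, angiotensin II leaves activity flat alone, yet reduces it about 90% when ionomycin keeps calcium high.

Whether that carries over to your system isn't established, so try it alongside calcium imaging, checking whether histamine adds a further rise in ionomycin. Apply 1 µM ionomycin, record the plateau, then add histamine or vehicle on top. Calculate 1 − (final activity/plateau activity), and report any loss exceeding the vehicle's as inhibition at high calcium.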